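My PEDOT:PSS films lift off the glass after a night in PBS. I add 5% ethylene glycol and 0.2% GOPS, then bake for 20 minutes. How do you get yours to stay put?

Raise the GOPS to 1% v/v and bake at 140 °C for 45 to 60 minutes. Your 0.2% is low for prolonged immersion, and 20 minutes may not finish the cure.

These are the causes I'd address, likeliest first:

1. There is too little crosslinker. Keep the 5% ethylene glycol, add about 0.1 to 0.25% DBSA for wetting, and sonicate. Add the GOPS last, mix well, filter at 0.45 µm and coat within a few hours. Expect somewhat lower conductivity.

2. The glass isn't clean or hydrophilic enough. Sonicate for 10 minutes each in detergent, water, acetone and isopropanol. Dry it, then use oxygen plasma for 2 to 5 minutes or UV ozone for 20, and coat straight away. A water drop should spread flat on a spare slide.

3. The cure is incomplete. Dry at 90 °C for a couple of minutes before the full bake, and check the hotplate surface temperature, which can be well below the display.

4. The GOPS has aged. Moisture degrades it, so replace a bottle that is cloudy, viscous or has been open for many months.

To separate the main causes in one night, coat four freshly activated slides using 0.2% and 1% GOPS, each with your old bake and the new one. Soak them in PBS, then squirt the edges with a wash bottle. If all four survive, surface preparation was the problem. If none do, suspect the GOPS bottle. Intact sheets floating off generally indicate poor adhesion, while swelling and fragmenting indicate poor crosslinking.

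If they still lift, prime the activated glass with GOPS vapour and keep the film near 100 nm, since thicker films peel more readily as they swell. Covering the edges with SU-8 or parylene also helps.

Soak finished films in deionized water for a few hours before measuring, so that loose PSS washes out before it can shift your baseline.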